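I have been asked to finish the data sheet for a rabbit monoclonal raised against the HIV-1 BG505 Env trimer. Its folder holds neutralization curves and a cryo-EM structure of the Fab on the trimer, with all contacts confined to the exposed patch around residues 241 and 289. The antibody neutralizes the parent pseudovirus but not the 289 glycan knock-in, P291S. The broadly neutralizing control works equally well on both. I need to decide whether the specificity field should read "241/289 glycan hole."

Escape like this arises when the added glycan, or the lost proline, disturbs an antibody's binding site. That happens to hole antibodies and also to antibodies against neighboring C3/V4. With plasma or an unmapped clone, I would therefore need separate 241, 289 and 465 knock-ins alongside C3/V4 mutants.

Here, though, I have a single antibody whose structure already places it in the hole, so there is no C3/V4 response to mistake it for. The curves agree with the footprint. I will enter "241/289 glycan hole" without ordering further assays.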